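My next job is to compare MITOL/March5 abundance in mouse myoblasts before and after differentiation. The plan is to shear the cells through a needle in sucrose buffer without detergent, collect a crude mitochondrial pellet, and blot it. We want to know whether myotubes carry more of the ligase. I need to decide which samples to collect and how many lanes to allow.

I need supernatant lanes too. In needle-homogenized HeLa cells, a substantial share of transiently expressed MITOL stays in the 20,400 × g supernatant without detergent, despite its four transmembrane segments. That isn't established for endogenous mouse MITOL, but pellets alone could confuse a change in recovery with a change in abundance. I'll start by blotting equal cell equivalents of pellet and supernatant at both stages, with Tom20 and LDH as markers. I'll count any supernatant MITOL in the comparison, and call it a cytosolic pool only if imaging of intact cells agrees.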